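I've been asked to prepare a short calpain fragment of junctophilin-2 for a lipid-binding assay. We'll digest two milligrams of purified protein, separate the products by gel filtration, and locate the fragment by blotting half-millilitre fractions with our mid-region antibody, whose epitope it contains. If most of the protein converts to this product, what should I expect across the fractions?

I'm tempted to predict the product's signal from how well its parent blots. That carries a detector's sensitivity over from one molecule to another, and when their responses differ, something plentiful can look scarce.

Short junctophilin-2 fragments can blot weakly with a mid-region antibody while staining readily for protein. Nobody knows why, and our antibody may behave differently. Still, I could see strong bands from leftover large forms in the early fractions and almost nothing where my product elutes. I might call the digest a failure and discard the best tubes.

An intact epitope doesn't promise an equally strong band, so the blot needs comparing with something independent of antibody binding. I'll keep every fraction and run duplicate gels, one for blotting and one for Coomassie. Mass spectrometry will identify the candidate band, since apparent size can mislead. If that band contains the epitope and stains clearly but blots faintly, the antibody has a blind spot. I'll then pool by the stain, and estimate molar yield from stain intensity divided by sequence-calculated mass.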